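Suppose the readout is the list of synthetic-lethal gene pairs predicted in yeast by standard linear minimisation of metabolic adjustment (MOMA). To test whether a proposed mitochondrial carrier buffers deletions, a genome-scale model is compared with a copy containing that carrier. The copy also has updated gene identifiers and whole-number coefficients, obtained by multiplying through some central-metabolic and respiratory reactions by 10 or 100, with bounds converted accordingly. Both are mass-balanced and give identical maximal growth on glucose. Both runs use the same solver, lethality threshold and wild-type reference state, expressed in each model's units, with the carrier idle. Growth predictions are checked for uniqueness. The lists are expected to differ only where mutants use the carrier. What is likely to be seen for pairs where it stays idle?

For your lists to differ only through the carrier, the two models must allow the same mutant flux states when it is idle, and MOMA must rank those states in the same way.

The first condition is well supported. Renaming genes changes nothing if the mapping is one-to-one, and multiplying through a reaction while converting its bounds preserves the chemistry and the feasible states. Identical maximal growth is consistent with that. Your shared solver, threshold and reference state, together with the uniqueness check, remove the usual sources of arbitrary disagreement.

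The ranking is another matter. Linear MOMA minimises the sum of absolute differences between mutant and wild-type fluxes, using the numerical values in each model. If you multiply a reaction's coefficients by 100, the same physical conversion is represented by a flux one hundredth as large. Converting the reference gives the correct starting point, but every departure from it now costs one hundredth as much. Your copy therefore makes changes in those central-metabolic and respiratory reactions 10 or 100 times cheaper.

Suppose a mutant can adjust either by changing one unscaled reaction by two units or by changing a respiratory reaction by five. The original model prefers the first option. After tenfold rescaling, the second costs only 0.5 and wins. Each solution can be unique, with the carrier idle in both, and yet they can give different growth rates. The maximal-growth check cannot reveal this, because it never uses that distance.

You should therefore expect growth predictions to differ for some pairs where the carrier stays idle, with pairs likely to enter or leave the list as either the double mutant or one of its single mutants crosses the threshold. Deletions that make growth stoichiometrically impossible will remain lethal in both models. The number and direction of the other changes cannot be known without running them, but they would reflect the altered weighting and would not be evidence of buffering.

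To isolate the carrier, use a single model with the original reaction scaling and the carrier added. Run it once with the carrier open and once with its bounds set to zero, using the same reference state, and compare those two lists.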